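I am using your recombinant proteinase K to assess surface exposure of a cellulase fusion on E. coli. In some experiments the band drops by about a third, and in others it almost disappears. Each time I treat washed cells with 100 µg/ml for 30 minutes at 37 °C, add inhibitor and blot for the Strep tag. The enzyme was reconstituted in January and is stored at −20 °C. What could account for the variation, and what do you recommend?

The likeliest cause is variation in the cells or in how completely the digestion is stopped, since 100 µg/ml for 30 minutes is normally ample. Don't assume the near-complete losses are the correct results, because they can be artefacts.

First, check outer membrane integrity. Cultures stressed by induction become leaky to varying degrees, allowing digestion of fusion inside the cell. Standardise induction and harvest, use fresh, unfrozen cells, and wash gently without EDTA. Blot every sample for a soluble periplasmic protein such as SurA or MBP, since OmpA can survive in leaky cells. If the marker falls too, count only fusion loss that clearly exceeds it, and reduce the inducer or express at 25 °C.

Second, proteinase K stays active in SDS, so any that escapes inhibition can destroy the fusion during sample preparation. PMSF decays quickly in water, and general inhibitor cocktails may be insufficient. Add PMSF to 2 to 5 mM from an anhydrous stock, leave for 10 minutes on ice, wash twice with inhibitor present, and heat immediately in preheated sample buffer. TCA precipitation is a good fallback.

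Third, cell density and the fraction exported can differ between cultures. Digest at a fixed density, such as an OD600 of 2, and keep the cells suspended.

The enzyme is usually stable for months at −20 °C, but suspect it if digestion has weakened steadily since January or the tube has been thawed repeatedly. Single-use aliquots at 20 mg/ml in Tris, pH 8, with 1 to 5 mM calcium chloride keep well.

For a quick diagnosis, digest one culture with old and fresh enzyme for 0, 10, 30 and 60 minutes, adding inhibitor first at time zero. Include untreated and detergent-lysed controls. Loss at time zero indicates poor stopping, loss of the periplasmic marker indicates leakage, and slower digestion with the old stock means it needs replacing. A plateau with the marker intact gives your accessible fraction. Because the Strep tag can be clipped off while the cellulase survives, confirm with anti-Strep staining of intact cells.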